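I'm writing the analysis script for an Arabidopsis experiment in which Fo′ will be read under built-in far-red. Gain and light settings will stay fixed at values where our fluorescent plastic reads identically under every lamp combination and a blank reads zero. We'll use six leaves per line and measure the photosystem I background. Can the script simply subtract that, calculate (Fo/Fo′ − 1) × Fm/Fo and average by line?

Your formula magnifies a small difference between readings taken with different lamps running, so it depends on those lamps leaving the instrument's response alone. In some fluorometers they don't: the far-red source drives up the measuring light, Fo′ is inflated, and every line's mean open-centre NPQ ends up too low.

But a stronger measuring light would make your plastic fluoresce more, and at your settings its signal is unchanged. The blank rules out an added offset too. These are the conditions in which Fo and Fo′ can be compared directly, with no far-red correction. Write the script as you describe, subtracting the background from all three readings and calculating each leaf's value before averaging.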